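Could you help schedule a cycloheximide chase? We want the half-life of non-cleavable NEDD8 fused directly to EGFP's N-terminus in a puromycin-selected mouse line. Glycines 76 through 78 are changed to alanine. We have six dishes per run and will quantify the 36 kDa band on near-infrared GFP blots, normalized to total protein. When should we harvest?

The usual fear is that cleavage will masquerade as degradation, but your three alanines prevent most processing at the junction.

Less obviously, you have a fluorescent tag butted against another domain. That arrangement can yield protein that gives little light, probably owing to poor folding or maturation. Your fusion is indeed likely to be nearly dark in these cells, and anyone following it by cytometry would need a spacer and a brightness calibration to avoid missing most of it.

That error requires the tag's own glow to be the measurement. Your antibody detects denatured protein whether or not it ever formed a chromophore, so dark molecules count in full.

Use the construct as it stands. Expect a half-life around half an hour, and harvest at 0, 15, 30, 45, 60 and 120 minutes. Keep the bands within the linear range, and fit a decay curve to each of three independent runs.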